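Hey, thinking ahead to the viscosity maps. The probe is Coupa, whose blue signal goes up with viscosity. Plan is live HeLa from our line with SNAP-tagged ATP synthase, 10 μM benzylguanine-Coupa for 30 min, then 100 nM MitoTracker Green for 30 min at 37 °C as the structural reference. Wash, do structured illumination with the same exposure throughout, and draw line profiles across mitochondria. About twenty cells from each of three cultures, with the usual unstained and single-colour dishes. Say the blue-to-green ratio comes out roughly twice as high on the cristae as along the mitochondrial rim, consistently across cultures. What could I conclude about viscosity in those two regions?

Coupa's blue signal in any pixel depends on how many probe molecules are there, multiplied by how brightly each emits, and only the second part reports viscosity. The benzylguanine group attaches the probe covalently to SNAP, so its distribution will follow your tagged ATP synthase. That enzyme is concentrated in the cristae, especially along their curved edges, and is comparatively sparse in the inner boundary membrane at the rim. MitoTracker Green doesn't follow ATP synthase, so dividing by green won't cancel this difference.

You therefore couldn't conclude that the cristae are more viscous. A twofold higher ratio is quite plausible from ATP synthase enrichment alone, with identical viscosity in both places. It would also repeat across cultures, because every cell shares that arrangement, and the unstained and single-colour dishes only address background and bleed-through. The result would show more Coupa emission per unit of MitoTracker signal on the cristae, leaving viscosity undetermined.

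To separate the two, I'd co-label the SNAP tag with a fixed mixture of benzylguanine-Coupa and a viscosity-insensitive far-red SNAP dye, checking for energy transfer between them. Blue divided by far-red would then approximate brightness per probe. If the twofold difference disappears, it was probe density. If it persists, the probe's environment differs, though a tethered rotor can also be restrained by neighbouring protein. Calibrated lifetime imaging would avoid the density problem too, but you would need a super-resolution version to distinguish cristae from rim.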